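When does "no effect" mean that you asked only half the question? Give quinate to bacteria built to glow in response to muconate, and nothing happens. Give it together with benzoate, which they turn into muconate, and it boosts the glow, possibly through crosstalk between pathways.

Or feed zebrafish larvae cholesterol. Many livers still look clear until you withhold food for two days, when they darken, possibly as fat arrives from other tissues. Either way, one influence needs another before you see it fully.

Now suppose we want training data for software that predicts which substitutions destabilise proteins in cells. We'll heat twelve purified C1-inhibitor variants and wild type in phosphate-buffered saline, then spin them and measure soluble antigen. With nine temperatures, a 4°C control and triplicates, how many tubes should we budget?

Before you multiply, notice that every tube offers the same easy surroundings, so defects needing an extra push will be undercounted. The substitution is our quinate or cholesterol. The counterpart of benzoate or fasting is the crush of macromolecules inside a cell. Omit it, and we may teach the software that harmful changes are harmless.

We know from just one variant, but we do know, that C1-inhibitor can look normal in buffer and less stable in the polymer Ficoll, probably because of crowding. So heat every protein for two hours both with and without 30% Ficoll, after a pilot to locate the transitions. Thirteen proteins, ten temperatures counting the cold control, three replicates and two media make 780 tubes.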